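Enzymatic tagging is meant to reveal which stretches of a genome lie open. Its usual temperature suits unfixed nuclei, but formaldehyde-fixed nuclei give better promoter signal when hotter, possibly because crosslinks protect them. The same heat worsens unfixed samples.

Gene-finding software has preferences too. Training on genes with long stretches of neighbouring DNA can lower one program's accuracy and leave another's intact, for reasons unknown. Identical treatment thus need not give candidates an equal chance.

**Worked case.**

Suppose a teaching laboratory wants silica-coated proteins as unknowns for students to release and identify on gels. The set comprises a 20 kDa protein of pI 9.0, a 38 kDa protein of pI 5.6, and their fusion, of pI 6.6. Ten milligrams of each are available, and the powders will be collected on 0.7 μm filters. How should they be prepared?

A matched set invites a common procedure, which will penalise any member whose needs lie elsewhere. The reaction buffer takes the place of temperature or flank length, and the proteins that of the nuclei or programs. Standard Tris at pH 7 favours the basic protein, probably because silica is negatively charged. Two of the three unknowns could be lost in the filtrate.

The remedy has to come from experience with silica. Acidic and near-neutral proteins, including fusions with a basic partner, can yield virtually nothing in Tris, yet be almost fully captured in 50 mM glycine at pH 7.4. Since that experience is limited, test each at 1 mL in glycine, Tris, and Tris with 20 mM calcium chloride. Avoid magnesium, which can produce solid while leaving most protein behind. After one hour, centrifuge at 14,500 × g, assay the supernatant and wash, and prepare each unknown in the buffer that captures most.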